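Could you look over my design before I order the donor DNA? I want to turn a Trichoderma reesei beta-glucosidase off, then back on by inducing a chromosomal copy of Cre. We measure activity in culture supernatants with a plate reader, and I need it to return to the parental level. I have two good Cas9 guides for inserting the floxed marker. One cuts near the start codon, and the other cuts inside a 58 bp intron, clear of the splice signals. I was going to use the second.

I would build the donor for the site near the start codon. Either insertion can shut the gene off, but your recovery depends on what Cre leaves behind: 34 bp of loxP plus any cloning remnants. In an intron that short, this scar can substantially reduce function despite intact splice signals. A hairpin that hinders splicing is a plausible, unproven cause. Just upstream of the coding sequence, the scar can be almost harmless.

1. Confirm the start codon, and make the homology arms meet about 7 bp before it without deleting anything.
2. Use directly repeated loxP sites. Write out the excised allele, trim spare cloning sequence, and choose an orientation that adds no start codon.
3. Purify a targeted strain, confirm that activity falls, and induce Cre.
4. Genotype with two flanking primers and one cassette primer. Keep isolates showing only the product of wild-type length plus scar.
5. Assay several over time beside the wild type and disrupted parent, using equal inocula.

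Do not skip the last step. This preference rests on little evidence, and experience differs between labs.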